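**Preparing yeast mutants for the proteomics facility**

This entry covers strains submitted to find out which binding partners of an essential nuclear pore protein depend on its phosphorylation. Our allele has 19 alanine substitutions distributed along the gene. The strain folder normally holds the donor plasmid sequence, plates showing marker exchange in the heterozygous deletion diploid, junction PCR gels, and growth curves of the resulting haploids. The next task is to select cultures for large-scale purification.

1. Sequence the entire gene from haploids of several independent transformants. The diploid's wild-type copy can erase substitutions during integration without affecting markers or junction PCR.
2. Submit only strains with all 19 changes. A restored site could preserve binding and normal growth, falsely suggesting that phosphorylation is irrelevant.
3. If losses recur, recover deletion haploids carrying the full allele, with its native promoter, on a centromeric plasmid. This avoids integration.
4. Resequence those haploids, and use wild type on the same vector as the control, because plasmid copy number varies.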